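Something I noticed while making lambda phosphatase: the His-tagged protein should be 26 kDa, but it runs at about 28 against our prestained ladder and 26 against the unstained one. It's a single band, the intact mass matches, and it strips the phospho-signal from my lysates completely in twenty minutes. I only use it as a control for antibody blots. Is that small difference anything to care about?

No, that difference is nothing to care about. Your protein is the right size, and the prep is good to use.

Prestained markers carry covalently attached dye, which changes how they migrate. Their stated sizes are only apparent values, and they shift with the gel and running buffer, so being off by 2 kDa in this range is entirely ordinary. The unstained ladder is the better guide, and the intact mass settles the matter. With a single band and complete removal of the phospho-signal in twenty minutes, you also have all the evidence of purity and activity that a blotting control needs. Just note on the batch record that it runs at about 28 kDa against that ladder, so the next person doesn't wonder.

Carry on with the reaction conditions you have. For the blots, run a mock-treated sample alongside, with the same buffer, manganese and incubation but no enzyme, and probe for the total target protein too. Together, these show that the signal disappeared through dephosphorylation rather than degradation. If a target ever runs near 26 to 28 kDa, remember that the phosphatase will sit there as well, and may show up on Ponceau or with an anti-His antibody.

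Keep the stock in small aliquots at -80 °C to avoid repeated thawing, and this batch should see you through plenty of blots.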